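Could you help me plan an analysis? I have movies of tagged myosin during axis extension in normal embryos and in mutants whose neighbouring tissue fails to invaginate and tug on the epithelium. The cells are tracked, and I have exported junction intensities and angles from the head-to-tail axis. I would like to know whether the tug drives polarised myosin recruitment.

Make per-cell amplitude your main readout, because tugging can turn myosin-rich junctions towards a body axis and raise axis-based scores without recruitment.

Synchronise the movies to extension onset. Fit each cell's intensities against angle as I(θ) = m + a·cos2θ + b·sin2θ. Take A = √(a² + b²), and only then average within embryos. Compare A and dA/dt between genotypes, with confidence intervals. Examine misalignment, |½·atan2(−b, −a)|, on its own. Published results are mixed, so check which changes in your embryos: greater amplitude supports recruitment, whereas reduced misalignment alone suggests rotation.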